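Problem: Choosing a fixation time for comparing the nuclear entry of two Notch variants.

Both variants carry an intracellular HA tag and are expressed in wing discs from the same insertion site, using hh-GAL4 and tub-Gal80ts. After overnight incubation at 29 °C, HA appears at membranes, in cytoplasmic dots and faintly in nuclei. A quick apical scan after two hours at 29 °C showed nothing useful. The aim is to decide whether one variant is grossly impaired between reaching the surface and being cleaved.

Likely cause: Overnight induction leaves protein of all ages in every compartment, so it supplies no starting time. The two-hour discs may well supply one. At that point, expression can be confined to scattered single cells, with Notch in perinuclear endoplasmic reticulum below the plane you scanned.

Remedy: Re-image those discs at high magnification through the full epithelium, taking anterior cells as background. Confirm the puncta with Calnexin before calling them endosomes. Lengthen induction only if this search finds nothing, and shorten it if labelled cells merge.

Next, give both variants that pulse and return the larvae to 18 °C. Fix at zero, one, two and four hours. Expect Golgi signal (Golgin84) at about one hour, apical membrane at two, and additional endosomal (Rab5, Rab7) and nuclear signal at four. Establish that a variant reaches the surface before blaming cleavage for its empty nuclei. Nuclear HA suggests cleavage even without detectable target expression.

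Caution: These times have little evidence behind them, so verify the sequence with wild-type Notch. Small rate differences may go unseen.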